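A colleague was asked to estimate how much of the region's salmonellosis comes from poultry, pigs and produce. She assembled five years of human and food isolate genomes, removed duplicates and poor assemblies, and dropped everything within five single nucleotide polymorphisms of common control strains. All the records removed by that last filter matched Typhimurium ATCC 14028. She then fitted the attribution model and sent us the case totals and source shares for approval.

Most reviewers would go first to the model's fit, but that cannot reveal real infections deleted beforehand. The 14028 lineage occurs in patients, livestock and produce, often matching laboratory stocks exactly, so no distance cutoff isolates the contaminants. It usually makes up less than one percent of surveillance Salmonella. The totals may therefore barely move, yet a food source could vanish.

She should restore the records and assess each one. The main question is whether any laboratory handling the specimen used 14028, particularly at the same time. She should then check exposure histories, related isolates and any independent repeat cultures. In assemblies cleared of extraneous DNA, engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour outside circulation. Most will have neither.

Symptomatic, culture-positive patients remain provisional cases unless separate evidence indicates contamination. Infections traced to laboratory exposure count as illnesses but should not be attributed to food. She can then refit with and without the unresolved records and report both results. An identical core genome alone should not tie any patient to a particular product.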